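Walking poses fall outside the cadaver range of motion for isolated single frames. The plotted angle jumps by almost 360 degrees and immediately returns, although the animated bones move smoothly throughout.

This is almost certainly angle wrapping: +179 and −179 degrees are only 2 degrees apart, but your plot and range test treat them as 358 apart. The poses are probably fine.

- Unwrap each angle using numpy.unwrap or MATLAB's unwrap (both expect radians by default), or Maya's Euler Filter. Do this before smoothing or interpolating, which turn the jumps into false poses.
- Put the walking and cadaver angles in the same 360 degree window, centered on the joint's midrange, then rerun the test.
- If two angles also jump by about 180 degrees, check whether the middle rotation is near ±90 degrees. That indicates gimbal lock, so change the rotation order or reference pose for both datasets, or compare orientations using quaternion angular distance.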